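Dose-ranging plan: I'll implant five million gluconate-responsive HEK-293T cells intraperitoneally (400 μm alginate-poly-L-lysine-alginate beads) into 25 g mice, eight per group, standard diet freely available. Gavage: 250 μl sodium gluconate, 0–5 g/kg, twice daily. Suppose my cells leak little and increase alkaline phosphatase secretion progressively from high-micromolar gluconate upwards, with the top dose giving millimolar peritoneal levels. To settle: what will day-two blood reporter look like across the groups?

Your groups differ in salt load as well as gluconate. The top dose is 125 mg in 250 μl, about 2.3 M, so matching gavage volume doesn't match osmolality. That could cause loose stools and transient dehydration, concentrating the reporter in blood. With free access to water, though, I'd roughly expect a shift of ten or twenty percent at most, too little to mimic or hide severalfold induction. Do watch weight and stools in that group.

Dietary and endogenous gluconate are shared across groups, but would flatten the comparison if they already activated the cells. That would take sustained high-micromolar levels, whereas background should be roughly low micromolar. The beads shouldn't flatten it either, since gluconate crosses a 200 μm radius in around a minute or a few.

Expect day-two blood alkaline phosphatase to rise with dose: low in the vehicle group, near baseline at doses that leave peritoneal gluconate below the response threshold, then progressively higher, with the most at 5 g/kg. The secreted reporter is long-lived enough to smooth out the twice-daily pulses. Your assumptions don't fix the fold change or imply a plateau, so sketch a rising curve and bleed all groups at the same interval after gavage.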